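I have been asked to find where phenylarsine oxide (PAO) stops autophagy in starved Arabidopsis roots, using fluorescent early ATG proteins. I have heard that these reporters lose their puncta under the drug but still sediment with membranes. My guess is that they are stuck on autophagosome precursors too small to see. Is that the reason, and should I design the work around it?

I should plan for the effect, because it does happen. With 60 μM PAO during 30 minutes of nitrogen and carbon starvation, tagged ATG5, ATG4a and ATG18a look cytosolic, yet some of each stays in the crude membrane pellet. Images alone could have me naming the wrong step.

My explanation, though, has not been demonstrated. PAO reacts with thiols, so the proteins might instead clump or cling to unrelated membranes while recruitment truly fails. The design cannot assume either story.

I need four groups of seedlings: fed and starved, each with PAO or solvent. I will count puncta in some roots from each group and lyse identically treated ones. After clearing each lysate twice at 1,600 × g for 15 minutes, I will save an aliquot, divide the rest, and add 1% Triton X-100 to one half. Both halves get spun at 137,000 × g for 20 minutes. Then I will blot lysate, supernatant and pellet for the reporters, with PIP2;7 marking membranes and UGPase marking soluble protein. The detergent must release PIP2;7 for that test to count.

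If the pellet signal under PAO depends on starvation and is released by Triton, I can report association with an unidentified membrane. If it survives detergent, or is equally strong in fed roots, it gives me no evidence of recruitment.

ATG8 lipidation needs its own measurement, so I will run pellets on a 13% gel with 6 M urea, using an atg5 null to identify the lipidated band. I will harvest at about 30 minutes, since degradation weakens that band by 3 hours in uninhibited wild type.

Should a reporter lose both puncta and pellet signal at a steady total level, I will call its recruitment or retention impaired. Wherever the two conflict, I will report both with the lipidation result and name no blocked step.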